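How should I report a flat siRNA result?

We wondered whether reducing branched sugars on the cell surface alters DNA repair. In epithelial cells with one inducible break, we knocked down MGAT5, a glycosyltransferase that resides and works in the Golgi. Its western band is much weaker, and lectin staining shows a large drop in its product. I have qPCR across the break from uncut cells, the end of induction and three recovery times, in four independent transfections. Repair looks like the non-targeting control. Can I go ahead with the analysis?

Yes, your validation suits your question. Whole-cell measurements can mislead when a protein works on chromatin at the break, because a small surviving pool may still supply that one site. For such a protein, you would follow its occupancy and local substrate mark before interpreting normal repair. MGAT5 works in the Golgi, so recruitment to the cut is not at issue. You wanted to reduce branched surface sugars, and the lectin staining shows that you did.

Proceed with the ordinary analysis.

1. Quantify the western against a loading control and the lectin signal against the non-targeting cells. Report both, so readers know the size of the perturbation.

2. Normalize the amplicon spanning the break to an uncut reference locus in each sample. Divide by the corresponding value before induction to obtain the intact fraction, I.

3. Calculate the fraction broken at the end of induction as 1 − I(0), where time zero is the start of recovery. Check that it is similar in both groups.

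4. At each recovery time, calculate the fraction restored as [I(t) − I(0)] / [1 − I(0)]. Check that growth and viability are comparable, since overgrowth by uncut cells can resemble repair.

5. Average technical wells within each transfection. Treat the four independent transfections as your replicates, pairing each knockdown with the control run alongside it.

6. Plot both curves and give the paired differences with confidence intervals. Look at whether those intervals exclude a defect large enough to matter to you. If they are wide, describe the estimate as imprecise.

If the differences are small and the intervals reasonably narrow, write that MGAT5 knockdown reduced branched surface glycans without detectably changing repair at this site. State the extent of the reduction and the recovery period you covered. That answers the question you asked, and you do not need a chromatin experiment to support it.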